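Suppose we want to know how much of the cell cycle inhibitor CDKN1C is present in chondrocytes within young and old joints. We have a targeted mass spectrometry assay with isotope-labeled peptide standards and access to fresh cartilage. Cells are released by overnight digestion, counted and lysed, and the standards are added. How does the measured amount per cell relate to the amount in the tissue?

Let P₀ be the amount in the joint. During digestion, suppose living cells synthesize protein at rate s and degrade it with rate constant k. Then dP/dt = s − kP, giving

P(t) = P₀ exp(−kt) + (s/k)(1 − exp(−kt)).

For a short-lived protein, overnight digestion erases the first term, leaving a level set by the flask. Standards added afterward cannot correct this. Blocking translation sets s to zero but leaves P₀ exp(−kt), so even a digest lasting one half-life loses half. Recovering P₀ requires both rates to approach zero before digestion starts.

Fixation serves that purpose. Treat fresh fragments with 0.1% paraformaldehyde for 2 hours at 4°C. Wash, then release cells at 37°C using 0.1% pronase for 1 hour and 0.1% type I collagenase overnight. Crosslinking this light allows cell recovery and leaves about 7,000 proteins quantifiable in broad LC-MS/MS runs.

Fixation is not instantaneous, and agreement with undigested tissue's proteome is untested. Check your peptides in split samples fixed before or after digestion, expecting better CDKN1C retention in the former.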